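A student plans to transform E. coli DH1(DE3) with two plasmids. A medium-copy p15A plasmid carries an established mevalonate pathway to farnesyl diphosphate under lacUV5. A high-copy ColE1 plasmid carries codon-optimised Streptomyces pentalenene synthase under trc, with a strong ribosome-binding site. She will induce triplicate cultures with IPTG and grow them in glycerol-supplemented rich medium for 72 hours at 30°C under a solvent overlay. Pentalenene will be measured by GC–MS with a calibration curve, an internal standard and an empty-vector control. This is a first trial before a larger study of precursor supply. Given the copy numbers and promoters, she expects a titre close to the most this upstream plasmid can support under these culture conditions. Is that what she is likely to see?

The titre will approach the upstream limit only if the product is retained and measured correctly, and if the synthase consumes farnesyl diphosphate (FPP) about as fast as the pathway can supply it.

The overlay traps the volatile product, and the calibration, internal standard and empty-vector control cover measurement. The p15A and ColE1 origins are compatible, IPTG induces both promoters, and the upstream pathway is established.

Sufficient synthase activity, however, is inferred only from the labels "high-copy", "strong" and "codon-optimised". These favour protein production but do not establish how much folds or how fast it works. Sesquiterpene synthases are slow, commonly turning over well under once per second.

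A rough estimate shows the margin. A culture containing 1.5 g/L of protein, with 1% as active 38 kDa synthase, holds about 0.4 µM enzyme per culture volume. At an illustrative intracellular turnover of 0.02 per second, this makes roughly 80 mg/L of pentalenene in 14 productive hours, or about 400 mg/L over the full 72. A good mevalonate pathway can support several hundred mg/L or more, so no comfortable excess can be assumed.

Nor would unused FPP simply wait to be converted. It can be lost as farnesol, inhibit mevalonate kinase and impair growth. Triplicates could agree closely on a low titre, and the later study would then wrongly suggest that precursor supply hardly matters.

Pentalenene is therefore expected, but probably at a titre below the upstream limit, with synthase activity the likely constraint. Since the host already carries T7 polymerase, the trial should include a T7-driven version of the synthase alongside the trc construct. A higher titre would show that the original was synthase-limited, whereas an unchanged titre would point to supply only if soluble synthase had actually increased.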